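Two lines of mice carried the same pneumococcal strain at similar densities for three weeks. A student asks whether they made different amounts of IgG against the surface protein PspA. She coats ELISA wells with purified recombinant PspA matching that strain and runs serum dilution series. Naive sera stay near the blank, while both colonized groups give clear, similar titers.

**1. Start by identifying the coating antigen. What is in the wells?**

They contain a fixed amount of purified PspA, the protein she is asking about.

**2. Does she need a biofilm coating too?**

She does not. That need arises with whole-cell lysates, because broth-grown cells underrepresent some antigens seen during carriage and can mask group differences. Her wells contain no growth-dependent mixture.

**3. How should she proceed?**

She should compare log titers as usual, give a confidence interval, and, if it supports that reading, report no detectable difference in anti-PspA IgG.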